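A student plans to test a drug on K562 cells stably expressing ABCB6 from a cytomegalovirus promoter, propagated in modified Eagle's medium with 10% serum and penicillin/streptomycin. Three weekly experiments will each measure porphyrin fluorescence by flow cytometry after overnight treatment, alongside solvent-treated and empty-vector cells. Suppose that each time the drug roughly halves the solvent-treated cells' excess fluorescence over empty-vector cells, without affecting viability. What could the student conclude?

My first thought is whether the cells stay the same over three weeks. The cytomegalovirus promoter can be silenced in blood-derived lines such as K562, and no maintenance antibiotic is listed, so ABCB6 expression could drift downward. To mislead here, though, that drift would have to erase the gap above empty-vector cells or affect treated and solvent samples differently. Each experiment compares cells from the same culture over one night, and ordinary silencing over weeks is far too slow to produce a twofold difference between them. The excess remains measurable and is halved every time, so drift might change the absolute signal but does not explain the result.

I also wonder whether the drug acts on ABCB6 itself. Cellular porphyrin reflects synthesis, conversion to haem and export, so a drug that slowed synthesis or lowered transgene expression could give the same halving. Preserved viability argues against leakage from dying cells, but does not distinguish these routes. That limits the mechanistic claim without undermining the observed effect. Direct optical interference seems less likely, since a fluorescent drug would usually add signal, and flow cytometry is little affected by absorption in the medium.

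I think the student can conclude that overnight treatment at this concentration reproducibly reduces the ABCB6-associated excess porphyrin fluorescence by about half, without detectable loss of viability. I would report each week's excess as a fraction of that week's solvent-treated excess. The result is consistent with reduced ABCB6-dependent porphyrin accumulation, while a claim of direct inhibition would need drug-treated empty-vector cells, a check of ABCB6 protein levels and a transport assay.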